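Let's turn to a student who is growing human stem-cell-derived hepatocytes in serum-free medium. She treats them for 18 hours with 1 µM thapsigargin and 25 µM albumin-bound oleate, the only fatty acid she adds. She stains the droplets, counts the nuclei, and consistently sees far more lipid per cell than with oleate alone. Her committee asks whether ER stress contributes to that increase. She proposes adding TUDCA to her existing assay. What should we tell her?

Tell her to go ahead, using the conditions she already has. There is a circumstance in which I would hesitate, and that is when an assay has been pushed to maximum signal with something like 200 µM palmitate. The fatty acids then produce much of the lipid by themselves, and a chaperone can appear to do nothing. You would need a range of palmitate loads to interpret that. But look at her medium. It has a little oleate and no palmitate, and thapsigargin clearly adds to the signal. She has no heavy load to reduce.

So she sets up four groups in triplicate: oleate, oleate with TUDCA, oleate with thapsigargin, and oleate with both. She adds TUDCA beforehand at 500 µM and matches the solvents throughout. Alongside these go carrier, TUDCA-only and thapsigargin-only wells. She should keep the oleate in her main comparison, since thapsigargin by itself leaves little lipid to rescue.

At about 4 hours, she harvests a parallel plate for CHOP and spliced XBP1. Why so early? Those transcripts can fade by the next morning, and she needs to know that TUDCA actually eased the stress. If it didn't, unchanged lipid tells her very little.

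At 18 hours, she stains as usual and checks that nuclear counts have held steady. She takes the drop in lipid per cell caused by TUDCA in the stressed wells and divides it by the rise that thapsigargin caused over oleate alone. That is her fraction rescued. She also looks at whether TUDCA lowers lipid without thapsigargin, and then repeats the experiment with independent cultures.

If both the markers and the lipid fall, she can tell her committee that the results support a contribution from ER stress under these conditions. She should stop short of calling it proof, because TUDCA does other things too.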